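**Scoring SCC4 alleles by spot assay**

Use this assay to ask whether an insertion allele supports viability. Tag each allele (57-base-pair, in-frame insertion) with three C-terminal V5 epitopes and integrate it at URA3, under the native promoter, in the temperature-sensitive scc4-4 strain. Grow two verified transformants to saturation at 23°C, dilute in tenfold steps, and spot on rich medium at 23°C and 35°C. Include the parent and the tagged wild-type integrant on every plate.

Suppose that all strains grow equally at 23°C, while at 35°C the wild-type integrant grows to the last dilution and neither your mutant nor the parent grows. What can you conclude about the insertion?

The insertion impairs the essential function of Scc4. Score the allele as failing to complement scc4-4, and so as unable to support viability at 35°C.

The controls make this a sound reading. The parent's failure at 35°C shows that the background allele has been inactivated, so growth on that plate depends on the integrated copy. The wild-type integrant grows to the last dilution, showing that a copy at URA3, with the native promoter and three V5 epitopes, supplies enough activity at that temperature. The mutant construct differs from it only by the 19 added amino acids, and agreement between two verified transformants makes a stray mutation or faulty integration unlikely.

Equal growth at 23°C shows that comparable numbers of live cells were spotted and that the insertion has no strong dominant effect there. It does not show that the mutant protein works at 23°C, because scc4-4 supports growth at that temperature on its own.

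You might wonder whether the heat that disables the background allele also unfolds or depletes the mutant protein. It could, but tagged wild-type Scc4 experiences the same temperature on the same plate and works well. If the mutant protein is lost under those conditions, the insertion is what made it vulnerable, and the allele still fails to provide the function. Instability would therefore be one explanation for the defect, and would leave the score unchanged. The assay does not distinguish it from the loss of a binding surface, or a heat-sensitive allele from a complete null, and it need not do so to establish failure to complement.

Record the result with its temperature: the insertion allele does not support growth at 35°C, where the matched wild-type allele rescues fully.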